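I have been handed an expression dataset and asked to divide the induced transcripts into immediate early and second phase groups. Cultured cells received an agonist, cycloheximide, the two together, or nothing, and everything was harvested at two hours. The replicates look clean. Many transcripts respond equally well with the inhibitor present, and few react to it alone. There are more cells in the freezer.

What does equal expression tell me? It shows only that the cultures ended up in the same place. A transcript could have been down by half at one hour and then recovered, plausibly through stress kinase activity and absent feedback repressors. Neither clean replicates nor a flat inhibitor control would expose that. I'll list these as resistant at two hours, class pending.

So I need to thaw cells. I'll find onsets with agonist at 0.5, 1, 2 and 4 h, then run all four arms at onset and beyond, matching inhibitor exposure.

Wherever the agonist effect is significant, my score will be 1 − (together − untreated)/(agonist − untreated), without log transformation. I'll redo it with inhibitor-only as the numerator's baseline and note any reversals.

Scores that stay under 20% from the beginning qualify as immediate early, overshoot included. An early 20–80% goes down as probable second phase, whatever happens afterwards. Above 80%, with no effect of inhibitor alone, I'll call it clear.

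Those limits are only conventions, and the supporting evidence covers one cell type and stimulus. I'll draw the time courses to see whether my transcripts really do lag and recover.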